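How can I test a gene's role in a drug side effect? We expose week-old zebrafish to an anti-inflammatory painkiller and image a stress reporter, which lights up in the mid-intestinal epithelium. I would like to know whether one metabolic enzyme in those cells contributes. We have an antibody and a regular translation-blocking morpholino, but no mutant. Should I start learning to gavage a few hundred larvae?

Try bathing them first. Add your morpholino to the water at 20 µM on day six, wait 24 hours (about 48 for a stable enzyme), and keep it there throughout drug exposure. Run control-oligo siblings alongside.

Gavage adds needless handling, and egg injections have mostly faded by then. Specialized mid-intestinal enterocytes pinocytose plain oligo, and enough gets past the endosomes to work. Expect partial knockdown in that segment only, so read your reporter there. The method is lightly tested, so confirm protein loss in those cells with your antibody.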